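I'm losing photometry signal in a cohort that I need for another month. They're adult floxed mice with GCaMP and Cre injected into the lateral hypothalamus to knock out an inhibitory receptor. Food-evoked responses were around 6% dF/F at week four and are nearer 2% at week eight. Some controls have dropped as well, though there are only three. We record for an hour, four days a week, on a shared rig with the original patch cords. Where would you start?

Start with the patch cords, since controls dropped too. Measure tip power, clean the ferrules, replace the sleeves and try a fresh, prebleached cord. Recovery with that swap points to hardware.

Next is GCaMP bleaching. Rest them for a week, then record for 15 to 20 minutes twice weekly at roughly 20 to 30 µW.

If knockouts have fallen further, disinhibition could be raising baseline calcium or killing neurons. Plot each mouse's raw 470 and 405 nm signals across weeks. A rising 470/405 ratio suggests higher baseline calcium, while both falling fits bleaching, poor coupling or cell loss. Keep fasting and food novelty consistent, since responses habituate.

If neither fix helps, run your essential experiments now and check NeuN, Iba1 and GCaMP under the fiber, as three controls can't settle this.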